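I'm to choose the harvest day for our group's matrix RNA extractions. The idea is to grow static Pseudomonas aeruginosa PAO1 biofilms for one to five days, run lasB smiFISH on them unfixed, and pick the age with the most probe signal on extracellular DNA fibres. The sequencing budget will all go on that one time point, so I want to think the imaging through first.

The choice is only as good as my ability to see lasB on the fibres. If I hybridise untouched biofilms, even the mature fibres will be blank, and I'll end up choosing between background readings. They label once the DNA has been partly digested.

So every age gets the same pretreatment: 30 minutes at 37°C in 0.1 mg/mL DNase I, followed by a rinse and then hybridisation. I must hold that dose steady, because signal increases with dose up to that level, and uneven treatment could pass for an age effect. On day five I can expect around five times the undigested intensity, with enough fibre left to outline using TOTO-1.

Fibres younger than three days show no lasB even after digestion, so early blanks won't be a reason to add more enzyme.

I also need undigested references and digested sense-probe samples at matching settings. Wherever sense labelling rivals antisense, I won't count it as mRNA. I'll recommend whichever of days three to five gives the strongest digested-fibre signal above its sense control.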